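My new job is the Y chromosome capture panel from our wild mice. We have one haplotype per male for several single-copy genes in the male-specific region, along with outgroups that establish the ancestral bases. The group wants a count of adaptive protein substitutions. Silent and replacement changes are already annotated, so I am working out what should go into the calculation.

The crucial step is to diagnose the selection regime before I discard any high-frequency variants. These genes are inherited together, so a sweep can fix slightly damaging replacements too. Variants above 75% reveal this weakened constraint, and the customary 15–75% filter would tend to credit those passengers to adaptation.

I'll split unfixed variants into low (below 15%), medium and high (above 75%) classes. Each gets R = replacement count/(silent count + 1). Each also gets WA and WS, for replacement and silent changes: the mean of i times the number of variants carried by i males, including zeros.

- D1 = R(low) − R(medium).
- D2 = WA(medium) − WA(high).
- D3 = 2WA(high) − WA(medium) − WS(high) × R(all).

Clearly positive D1, given sweeps, tells me to combine medium and high. Near-zero D1 with negative D2 and positive D3 indicates clonal interference, so I'd use medium alone. Strongly negative D2 with non-positive D3 indicates background selection, where both may badly undercount, regardless of D1.

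My estimate is replacement divergence − silent divergence × R(window). I'll report both versions, checking that the medium-only one is positive before invoking sweeps.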